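A heparin analyst naturally assumes that a fragment resisting the enzyme glycuronidase carries the terminal sulfate known to block it. Yet many fragments without that sulfate also resist, some probably because the enzyme prefers a particular neighbouring sugar. A test with a second requirement gives ambiguous negatives.

**Worked case**

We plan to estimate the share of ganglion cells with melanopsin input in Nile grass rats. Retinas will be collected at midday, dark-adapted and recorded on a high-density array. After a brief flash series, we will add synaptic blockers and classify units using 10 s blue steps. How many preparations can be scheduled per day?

Spiking, like cleavage, needs more than the feature under study. Melanopsin must be present, and its current must also reach threshold alone, which weak currents probably cannot. In mice this method can recover only about a third of putative cells, probably mostly M1. Evidence across laboratories is mixed, so an undercount in grass rats is something to test before fixing the timetable.

In pilot sessions, add a comparison before the drugs, using melanopsin-high and melanopsin-low spectra matched for this species' cones, both saturating rods. Require extra late firing to the high spectrum without a corresponding onset increase. Count cells passing either test, because the two can identify nearly separate populations, and see how many the comparison adds. Ten 10 s steps per spectrum, with 80 s dark intervals, mean allowing another half hour per retina.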